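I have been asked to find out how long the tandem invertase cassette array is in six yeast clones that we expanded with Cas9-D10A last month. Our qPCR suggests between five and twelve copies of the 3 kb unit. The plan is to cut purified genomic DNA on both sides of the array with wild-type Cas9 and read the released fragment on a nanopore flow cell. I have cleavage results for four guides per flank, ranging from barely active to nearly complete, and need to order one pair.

Choosing a guide for each flank makes me think about matching their strengths. That matters when a nickase is expanding an array in dividing cells. There, two strong nicks can give less than the sum of their separate effects, possibly because simultaneous fork breaks hinder productive repair, so I would give a strong guide a weaker partner.

This reaction, however, uses purified DNA. Nothing replicates or gets repaired in the tube, and the copy number is already fixed. A weak guide would just leave fewer ends for adapters. I will order the best cutter on each side.

1. I will check that both targets are unique and lie outside the repeats, leaving enough flanking sequence to anchor the reads. Their PAMs should face the array, since Cas9 tends to stay bound to the PAM-distal end.
2. I will extract high-molecular-weight DNA gently, because the longest arrays should span about 36 kb.
3. I will dephosphorylate the existing ends and heat-inactivate the phosphatase, so that adapters ligate mainly to fresh cuts.
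4. I will assemble Cas9 with both guides, digest the DNA, add dA tails and ligate the adapters according to the kit instructions.
5. I will sequence each clone separately and retain reads containing both unique flanks.
6. For each read, I will calculate copies as (length between the cuts − nonrepeat length) / 3 kb, then confirm the count and orientation by aligning the repeat unit.
7. I will report each clone's distribution beside its qPCR estimate, remembering that shorter molecules are easier to recover intact.

If spanning reads are scarce, I will check DNA integrity and the completeness of digestion. The two most active guides are the right purchase for this job.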